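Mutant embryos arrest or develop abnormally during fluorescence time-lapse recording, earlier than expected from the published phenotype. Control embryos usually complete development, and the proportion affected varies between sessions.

The likeliest explanation is that the imaging conditions are stressing the embryos, and the mutants have less reserve than the controls. Phototoxicity comes first, followed by temperature and mounting, both of which readily vary between sessions. Surviving controls do not show that the conditions are harmless.

The quickest test is to split one batch of mutants and controls three ways: imaged normally, mounted on the same stage but not illuminated, and left unmounted in the incubator. Score all at the same developmental stage, ideally over two or three sessions.

If only illuminated mutants fail early, reduce the light. Start with about a quarter of the current dose by lowering power, taking fewer planes and lengthening the interval, then recover signal with binning. Avoid violet excitation, use a red reporter where possible, and make sure the light is off between exposures. Find and focus with transmitted light, since setup can deliver a large, variable dose.

If mounted but unilluminated mutants also fail, check temperature, compression, oxygen supply and evaporation. Measure temperature with a fine probe at the sample over a full run, because a degree or two can matter for a sensitive allele. Use spacers, fresh medium and a small, consistent number of embryos, and prevent drying with humidification or a suitable oil overlay.

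If incubator mutants fail early too, look at the strain. The fluorescent marker or genetic background may enhance the phenotype, so compare mutants with and without the marker, confirm the genotype, and outcross or change reporters if needed. Also match the published temperature, parental genotype and scoring criteria, since movies can reveal defects that endpoint scoring missed.

Keep both genotypes in each mount, and log power, temperature and starting stage. Accept settings when imaged mutants match their unimaged siblings. If that remains out of reach, use short recordings of staggered embryos, light sheet imaging or a fixed time course.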